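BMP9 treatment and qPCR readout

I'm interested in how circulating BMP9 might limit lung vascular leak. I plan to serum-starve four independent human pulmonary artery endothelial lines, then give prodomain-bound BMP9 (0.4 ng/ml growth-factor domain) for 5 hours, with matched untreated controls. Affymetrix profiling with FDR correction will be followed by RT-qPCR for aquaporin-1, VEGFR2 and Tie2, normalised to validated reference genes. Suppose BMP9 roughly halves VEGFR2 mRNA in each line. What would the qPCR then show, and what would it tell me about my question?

Your dose is roughly 16 pM of growth-factor dimer, which is in the physiological range and enough to activate the high-affinity ALK1 receptor. The prodomain-bound form is active, and five hours allows both transcriptional changes and turnover of short-lived messages. Serum starvation lowers the background from serum BMP9, so you are effectively comparing withdrawal with restoration of a circulating signal.

One concern is that lung leak occurs mainly in capillaries and venules, whereas your cells come from a large artery. To overturn the interpretation, microvascular cells would have to lack this response or reverse it. That seems unlikely, because lung microvascular endothelium strongly expresses ALK1, BMPR2 and endoglin and uses the same SMAD1/5 pathway. The size of the response and some individual targets may differ, but arterial cells are a reasonable place to find candidates.

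The other consideration is the distance between transcript and function. Halving the message need not halve surface receptor within five hours, since existing protein must turn over. That limits what you can say about timing and barrier strength, but it doesn't undermine the expression result.

The qPCR should therefore show VEGFR2 at about 0.5 of its matched control in each line, meaning a normalised Ct about one cycle later, assuming near-ideal efficiency. It should agree in direction with the array, though the fold changes may differ slightly. Aquaporin-1 and Tie2 cannot be inferred from that result and will need their own readings. Since VEGFR2 mediates VEGF-induced permeability, you would have good evidence that physiological BMP9 suppresses the transcript of a leak-promoting receptor, supporting reduced VEGF responsiveness as one way it could protect the lung. To show that it does so, measure VEGFR2 protein and VEGF-induced monolayer permeability after BMP9 pretreatment, ideally in lung microvascular cells.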